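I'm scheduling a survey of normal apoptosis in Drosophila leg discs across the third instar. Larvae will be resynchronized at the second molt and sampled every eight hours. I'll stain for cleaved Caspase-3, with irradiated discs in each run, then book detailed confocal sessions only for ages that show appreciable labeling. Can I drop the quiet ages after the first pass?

Age scatter blurring the time course would be the common objection, but resynchronizing at the molt largely answers it. I'd think harder about discarding samples on a negative screen whose only proof of performance is an artificial insult. A screen can catch that insult every time and still miss natural events, and whatever you discard never gets another examination.

Your irradiated discs will confirm that each run worked. They won't show that a quiet age lacks death, so you could drop a stage you most need. In larval eye discs, Caspase-3 can detect induced apoptosis yet miss dying progenitors ahead of the furrow that anti-cleaved Dcp-1 labels. Even there, some labs get almost no Dcp-1 signal, and for leg discs this is only a suspicion.

Put a marker comparison into the first pass before cutting any ages. At each time point, divide untreated siblings between Caspase-3 and Dcp-1, trying the latter at 1:200. They need separate tubes, since both are rabbit antibodies. Take stacks with constant settings for each marker and compare matching regions, because whole-disc averages dilute a local patch. Book detailed sessions wherever either marker gives reproducible labeling. Ages that are blank with both can take lower priority, but list them as having little detectable apoptosis, since death may still occur there.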